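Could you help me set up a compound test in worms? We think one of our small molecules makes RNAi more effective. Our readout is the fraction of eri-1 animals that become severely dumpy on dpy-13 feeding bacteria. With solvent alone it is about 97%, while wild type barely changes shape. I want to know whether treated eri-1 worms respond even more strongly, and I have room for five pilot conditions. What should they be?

Mix density-matched dpy-13 and empty-vector cultures at 100%, 85%, 75%, 67% and 50% RNAi culture. Since wild type barely responds, eri-1 may only just cross the knockdown threshold. Replacing a third of the culture could erase most of the phenotype, so serial halving could skip the transition.

Take the strongest mixture that leaves roughly 5–20% of solvent controls dumpy, and compare compound with solvent there, side by side. A low baseline suits a test for an increase. Evidence for this window is thin, so go below 50% if your pilot stays high there.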